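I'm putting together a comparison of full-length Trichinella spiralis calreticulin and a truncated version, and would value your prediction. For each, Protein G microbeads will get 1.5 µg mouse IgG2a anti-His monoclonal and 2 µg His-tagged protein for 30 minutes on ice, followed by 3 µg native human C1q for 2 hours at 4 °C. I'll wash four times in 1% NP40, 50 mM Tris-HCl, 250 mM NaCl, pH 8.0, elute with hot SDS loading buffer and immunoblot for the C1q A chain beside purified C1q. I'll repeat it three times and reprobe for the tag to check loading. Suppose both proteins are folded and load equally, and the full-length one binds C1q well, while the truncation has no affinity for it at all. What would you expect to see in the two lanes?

Let's draw the bead: Protein G holds the antibody, the antibody holds the tag, and calreticulin holds C1q. We have roughly 10 pmol of antibody, an excess of tagged protein and about 7 pmol of C1q, so even modest capture should blot easily.

There is a possible shortcut, though. Mouse IgG2a can bind human C1q, and packing antibodies onto a bead could let C1q grip several Fc regions at once. That would give signal in both lanes regardless of calreticulin. To spoil the comparison, this route would have to retain an amount approaching that held by a good binding partner after all four washes.

How likely is that? Each C1q head binds Fc very weakly, with a large electrostatic contribution, so retention depends on favourable clustering and falls steeply as salt rises. Protein G also occupies the region of Fc used to assemble the hexamers that C1q binds best. Some C1q may attach during the incubation, but we then wash four times at nearly twice physiological ionic strength, with detergent. That should remove most of it, although a trace could survive. Salt may cost us some calreticulin-bound C1q too, but we are told that interaction is good.

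We should also look at the blot itself. Hot SDS releases antibody light chain at about 25 kDa, close to the reduced C1q A chain in the high twenties. An anti-mouse secondary could show it in both lanes, but a non-mouse primary with a cross-adsorbed secondary avoids that, and the purified C1q marks the correct position.

We should therefore expect a clear C1q A-chain band with full-length calreticulin and little or none with the truncation, with comparable tag signals at their respective sizes. Antibody-coated beads given C1q without calreticulin would show whether any faint band in the truncation lane is simply Fc background.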